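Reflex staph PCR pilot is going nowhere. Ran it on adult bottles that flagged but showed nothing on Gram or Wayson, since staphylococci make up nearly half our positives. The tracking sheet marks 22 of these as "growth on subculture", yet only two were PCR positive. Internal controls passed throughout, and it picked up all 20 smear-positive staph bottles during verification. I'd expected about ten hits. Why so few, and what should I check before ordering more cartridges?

Most likely, few of those 22 contained staphylococci, and yeasts may be the largest group. Your estimate comes from all positives, but staphylococci stain well and are usually plentiful when a bottle flags, so selecting blank smears removes most of them. Wayson then catches most faint Gram-negative rods, while yeasts, especially Candida albicans, can escape both stains, perhaps because sparse or clumped cells miss the sampled drop. Your controls and verification argue against bad cartridges.

The mix may differ in your lab, so before ordering, pull the final identifications and plate records for all 22, and see which explanation fits:

1. If the 20 negatives grew yeasts or other bacteria, the PCR was right. Two hits may be the true yield.
2. If they grew staphylococci sparsely, or only after the bottle was reincubated, the load was probably below detection, which smear-positive verification wouldn't have tested. A few colonies off the streak suggest plate contamination instead.
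3. If they grew staphylococci heavily, check that the assay covers those species, since many report only S. aureus and methicillin resistance. For covered species, test the isolate and any retained broth, and take repeat misses to the manufacturer.

I'd hold the order and calculate yield across every bottle tested, including those that grew nothing. Unless the review changes the picture, keep the cartridges for smears showing Gram-positive cocci in clusters. Blank smears are better served by acridine orange and prompt subculture, including anaerobic and microaerobic plates. Watch the plates for yeasts, since two blank smears don't exclude candidemia, and choose any replacement assay by what grows from these bottles.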